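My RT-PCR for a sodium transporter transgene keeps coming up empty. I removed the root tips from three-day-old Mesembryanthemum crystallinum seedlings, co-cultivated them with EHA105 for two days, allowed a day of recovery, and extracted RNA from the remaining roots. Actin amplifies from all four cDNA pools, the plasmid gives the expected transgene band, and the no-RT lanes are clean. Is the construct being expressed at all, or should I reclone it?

A good actin band with no transgene band arises when sound RNA comes from tissue that expresses little or none of the construct. EHA105 gives expression mostly in the cotyledons of these seedlings, while roots remain unstained by GUS. Tip removal raises the transformation rate without directing expression to the wound, so postpone recloning.

Repeat the infection as before, adding a batch with intron-containing GUS, preferably under your promoter. After recovery, stain that batch whole. From the experimental seedlings, cut only the cotyledons, blot them and freeze them immediately. Whole seedlings would probably weaken the signal.

Weigh spare cotyledon pairs and pool n = target mass / mass per pair, keeping below your column's capacity. About three quarters of the seedlings should contribute expressing cotyledons. Run the same three controls, and if actin alone amplifies again, check whether the GUS batch stained before suspecting the construct.

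The organ pattern rests on limited staining evidence, and sensitive PCR might find traces in roots. Your stained batch will show where to sample under your conditions.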